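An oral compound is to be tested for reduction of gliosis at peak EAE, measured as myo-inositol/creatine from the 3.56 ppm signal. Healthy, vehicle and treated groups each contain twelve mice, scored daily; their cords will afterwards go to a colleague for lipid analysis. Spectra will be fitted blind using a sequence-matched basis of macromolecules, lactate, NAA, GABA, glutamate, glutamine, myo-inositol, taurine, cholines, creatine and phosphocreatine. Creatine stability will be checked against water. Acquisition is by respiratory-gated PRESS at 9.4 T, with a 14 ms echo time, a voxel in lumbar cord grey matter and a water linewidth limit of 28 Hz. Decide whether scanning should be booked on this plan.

At 9.4 T, a 28 Hz linewidth corresponds to 0.07 ppm, so signals a hundredth of a ppm apart will merge. Glycine has its only observable resonance, a singlet, at about 3.55 ppm, and it is missing from the basis. That omission is often tolerable in forebrain, where glycine is low. In lumbar cord grey matter it is a major inhibitory transmitter, present at several times the forebrain concentration, and the fit will probably assign much of its signal to myo-inositol.

A constant contribution would merely dilute the percentage effect. These groups, however, may differ in neuronal injury and inhibitory interneuron function as well as gliosis, so glycine cannot be assumed constant. A fall in vehicle mice could conceal a rise in myo-inositol, and a compound that preserved glycine could appear less effective against gliosis than it is. Myo-inositol's other resonances help constrain the fit at 14 ms, but the 4.05 ppm signal lies near suppressed water and the 3.27 ppm signal overlaps taurine and cholines. At this linewidth, adding glycine to the basis may just produce two strongly anticorrelated estimates.

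The other obvious differences are better covered. A disease-related change in creatine will be examined against water, although oedema can move that reference too. Gating and the linewidth limit restrain differences in spectral quality between sick and healthy mice, macromolecules are modelled, and blinding protects the fitting from expectation. None of these would expose glycine being counted as myo-inositol.

Hold the main booking, add glycine to the basis, and first test the separation using simulated spectra at 28 Hz and realistic cord noise, varying the two metabolites independently. If fitted myo-inositol stays steady as glycine changes, book with the amended basis. If it does not, book only once the colleague has agreed to save the aqueous phase from extraction of the scanned lumbar segment, so that both metabolites can be measured separately and the gliosis comparison can rest on that assay.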